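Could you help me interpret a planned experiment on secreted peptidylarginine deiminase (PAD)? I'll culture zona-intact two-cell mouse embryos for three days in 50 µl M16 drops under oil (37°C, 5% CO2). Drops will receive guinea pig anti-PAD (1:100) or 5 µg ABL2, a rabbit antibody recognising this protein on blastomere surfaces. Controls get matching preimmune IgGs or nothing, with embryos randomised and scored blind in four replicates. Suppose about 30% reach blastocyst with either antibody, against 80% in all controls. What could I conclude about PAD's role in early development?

Let's follow everything that goes into the drop. The oil, plastic and M16 are shared with controls that reach 80%, so we can set them aside. The zona lets IgG through, giving the antibodies access to the blastomere surface, while the plasma membrane keeps them from the cytoplasmic PAD. We also know from the controls that IgG in solution is tolerated, with ABL2 at 100 µg/ml.

Preimmune IgG doesn't bind the cells, though, so could coating alone stall them? To explain our result, it would have to stop about five of every eight embryos that would otherwise form blastocysts. That is a lot to ask of a generic coat. Cleavage is driven by the internal cytoskeleton, and even antibodies against E-cadherin, which disrupt compaction, let blastomeres keep dividing. We would expect harm to depend on what is bound. An antibody against an unrelated surface antigen would be a useful confirmation, but coating is an unlikely explanation.

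Next we ask what travels with the antibodies. If the guinea pig reagent is unheated serum, it brings complement, which could damage only the antibody-coated cells. However, it is diluted a hundredfold and decays at 37°C, and M16 supplies none to explain the same result with purified rabbit IgG. Azide could also harm embryos, but it would have to be present in both immune stocks and missing from their matched controls. A look at the stock formulations settles both points.

So we can reasonably conclude that extracellular PAD contributes to development from two cells to blastocyst, since two antibodies from different species each cut success from 80% to 30% while their controls do nothing. We haven't shown that PAD is indispensable, which stage needs it, or that citrullination is involved, because antibodies can obstruct binding interactions as well as catalysis.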